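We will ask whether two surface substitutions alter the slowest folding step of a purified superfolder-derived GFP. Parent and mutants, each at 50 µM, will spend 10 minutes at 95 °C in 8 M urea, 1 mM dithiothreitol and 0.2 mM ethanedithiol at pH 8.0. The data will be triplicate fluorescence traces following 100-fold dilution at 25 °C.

Each protein's slowest rate will be compared with that of its own dithionite-reduced aliquot before being called folding. After this treatment, a superfolder-derived GFP and its colour variants recover some 10–20% of their final signal at the rate of chromophore maturation. Such a phase in our constructs would make folding appear severalfold too slow.

The extra aliquots will contain 5 µM protein and 5 mM dithionite and otherwise be treated identically. Their recovery measures chromophore oxidation, which limits maturation. All samples will be read in aerated buffer every 25 seconds for two hours, or longer if still rising, with blanks and undenatured protein for background and bleaching corrections.

Reduced traces will be fitted to F = A[1 − exp(−kt)], and the others to the simplest adequate sum of two or three such terms with free rates. An unmatched slowest phase will count as folding after aggregation and drift checks. Any phase where maturation and folding overlap will remain unassigned. A distinct, matching phase will be reported as probable maturation and excluded from the stated yield, and we will compare the mutants on the remaining phases.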